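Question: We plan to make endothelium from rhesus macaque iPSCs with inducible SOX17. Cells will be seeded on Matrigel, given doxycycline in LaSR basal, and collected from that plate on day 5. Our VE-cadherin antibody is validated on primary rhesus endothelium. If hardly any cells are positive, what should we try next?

Best answer: Species cross-reactivity is the obvious concern, but your antibody validation disposes of it.

What remains is a negative obtained in only one setting. That cannot distinguish an ineffective driver from an effective one in unfavourable circumstances.

Your circumstances are one medium and no passage. In human cells, both can conceal activity, for unknown reasons: replating can take SOX17 from under 5% VE-cadherin-positive to over 40%, and exchanging LaSR basal for plain DMEM/F12 can triple ETV2 conversion. For macaque cells this is only a suspicion, but you could wrongly blame the species or the factor.

Check both variables before giving up on SOX17. Compare LaSR basal, mTeSR and plain DMEM/F12, each with undisturbed wells and wells dissociated on day 2. Borrow the human settings as a start: about 18,000 cells/cm² on laminin-511 fragment, 5 µM Y-27632 and continued doxycycline. If either variable was limiting, some combination should raise both the positive fraction and the number of converted cells per starting cell.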